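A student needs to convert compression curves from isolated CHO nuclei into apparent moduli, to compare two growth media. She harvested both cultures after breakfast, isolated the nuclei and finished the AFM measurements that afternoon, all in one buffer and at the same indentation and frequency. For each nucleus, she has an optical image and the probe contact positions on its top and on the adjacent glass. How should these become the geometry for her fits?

A compression force depends on both the material and the dimensions a nucleus has when it is squeezed. Extracting a modulus therefore requires those dimensions.

The image supplies long and short axes, L and S. Their average is the width, so R = (L + S)/4. The difference between contact positions supplies the height h. A sphere would stand 2R high, so adhesion has flattened it by δ = 2R − h. Approximating the squared contact radius as Rδ gives a = √(R(2R − h)).

Storage can complicate this reasoning. Isolated nuclei held at −80 °C in 70% glycerol may stay about a quarter smaller in width and a third smaller in height after dilution. Fresh dimensions then misdescribe them, and fresh samples are no longer matched controls.

Here, both groups went from culture to measurement in one day, so no storage correction or additional control is needed. She should put each nucleus's R, h and a into a two-plate model with adhesion, plot modulus against size and compare the media as planned.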